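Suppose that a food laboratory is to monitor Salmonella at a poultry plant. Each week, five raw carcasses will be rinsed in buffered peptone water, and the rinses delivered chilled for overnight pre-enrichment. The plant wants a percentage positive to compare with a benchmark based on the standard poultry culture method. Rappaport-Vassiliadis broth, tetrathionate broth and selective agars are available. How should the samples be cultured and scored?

The natural choice accepts two failed selective enrichments as a negative. Related tests can share a gap, so their agreement needs support from validation on the material concerned. With creek swabs, for instance, both broths can miss Salmonella that grows directly from the pre-enrichment, possibly because of stress acquired in water.

Poultry rinses, however, are among the materials for which the two-broth method is established and validated. The benchmark also rests on standard culture, so following that method gives the comparable figure.

The laboratory should transfer each pre-enrichment into both broths, using the formulations, volumes and temperatures that the standard specifies. It should streak each onto the prescribed agars and confirm suspect colonies. A confirmed isolate from either broth makes the carcass positive, and a carcass yielding none is scored negative.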